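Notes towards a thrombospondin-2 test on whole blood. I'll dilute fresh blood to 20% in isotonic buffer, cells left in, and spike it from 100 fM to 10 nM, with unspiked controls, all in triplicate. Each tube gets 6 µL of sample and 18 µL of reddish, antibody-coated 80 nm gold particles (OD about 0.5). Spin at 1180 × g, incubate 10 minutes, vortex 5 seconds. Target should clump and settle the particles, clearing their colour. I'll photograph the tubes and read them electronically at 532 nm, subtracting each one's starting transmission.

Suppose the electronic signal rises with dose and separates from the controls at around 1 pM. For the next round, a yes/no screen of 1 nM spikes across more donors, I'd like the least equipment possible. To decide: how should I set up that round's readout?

The tempting simplification is to read the tubes by eye, since 1 nM is a thousand times your electronic threshold. But both eye and detector respond to everything that absorbs green light, and your tubes contain haemoglobin as well as gold.

Each tube is 5% whole blood, giving roughly 7 g/L haemoglobin. That corresponds to an absorbance of about 5 per centimetre at 532 nm, before cell scattering, against about 0.4 for the diluted gold. Spinning pellets the cells, but vortexing can lift them again, and any lysis leaves colour that won't settle. Less than a tenth of that haemoglobin in the liquid would match the entire gold signal. A negative tube will look red, and a positive will most likely look red too. More target cannot fix this, because the most it can do is remove all the gold. The reader can register a small transmission change against each tube's own starting value, which the eye cannot do reliably.

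Cell settling could also raise transmission with no target present. Your unspiked controls share that effect, so it would not explain an orderly dose response, but haematocrit and lysis will shift the background between donors. Native thrombospondin-2 will vary too, although at roughly tens of picomolar after dilution it should sit well below a 1 nM spike.

Keep the electronic 532 nm readout for the screen. A green LED, photodiode and fixed, light-shielded tube holder are enough, checked against your present reader. Keep the starting reading, spin, vortex and timing unchanged, run an unspiked partner for every donor, and set the cutoff on the spiked-minus-unspiked change using this round's 1 nM and control data. You can drop the photographs and the dilution series. Reading by eye would require removing the cells first and validating the test again in unhaemolysed plasma.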